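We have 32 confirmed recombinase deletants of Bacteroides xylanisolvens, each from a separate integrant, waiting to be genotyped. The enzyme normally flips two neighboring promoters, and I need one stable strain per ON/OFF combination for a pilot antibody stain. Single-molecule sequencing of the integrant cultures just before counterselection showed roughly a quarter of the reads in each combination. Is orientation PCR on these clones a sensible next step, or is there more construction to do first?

Yes, type the clones you have. Temporarily returning the recombinase on a curable plasmid helps when a lopsided starting population leaves some combinations too rare to find. Your cultures were evenly mixed and your deletants arose independently, so expect around eight of each. The chance of missing any combination is at most about 4 × 0.75^32, well below 0.1%. Run orientation PCR for both promoters, restreak representatives and spares, and confirm that their orientations hold after passage before staining.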